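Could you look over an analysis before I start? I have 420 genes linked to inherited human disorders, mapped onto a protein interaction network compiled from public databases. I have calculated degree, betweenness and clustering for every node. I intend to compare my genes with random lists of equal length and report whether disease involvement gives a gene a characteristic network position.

Add controls that share your genes' functions. Disease genes concentrate in particular processes, each with its own wiring, so random lists usually exaggerate the disease-specific difference and can even reverse it.

Use Gene Ontology biological process annotations, including ancestors, without electronic or physical-interaction evidence. Keep terms covering at least 500 genes whose children each cover fewer. Restrict everything to annotated network genes, and remove your disease genes and related ones from the control pool.

Draw a set as large as your remaining list. Score it by summing, over terms, the squared difference between disease and control gene counts. Propose random swaps with the pool, accepting only those that lower the score, until zero or 100,000 proposals. Confirm a plateau. Swapping is necessary because each gene carries several terms.

Build 1,000 sets independently, checking that they match well without being nearly identical. At each quartile, p is the fraction of sets at least as extreme as yours. Report unmatched results alongside. A difference that survives goes beyond the annotated functions, although it does not prove causation.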